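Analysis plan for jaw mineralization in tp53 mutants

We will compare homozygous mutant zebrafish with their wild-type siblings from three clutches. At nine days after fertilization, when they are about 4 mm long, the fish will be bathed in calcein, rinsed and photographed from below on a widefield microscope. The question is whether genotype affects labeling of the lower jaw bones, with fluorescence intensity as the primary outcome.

The lower jaw will be measured with an ordinary outline. In juveniles and adults, such an outline also captures calcein in the keratinized caps of breeding tubercles, and p53 mutation reduces or abolishes stained tubercles in some fish, which could resemble poorer mineralization. Tubercles appear at about four weeks, or 7.5–9 mm in length. Our nine-day larvae are well short of that stage, so neither genotype has caps to contribute, and no masking or additional staining is needed.

All larvae will receive the same bath and rinse, and will be imaged in the same orientation at fixed settings below saturation. An analyst unaware of genotype will outline the jaw using consistent anatomical landmarks. The outcome for each larva will be the mean intensity within that outline minus the mean of a nearby background region.

We will fit a linear model with genotype and clutch as factors, and report body length for each group. The estimated genotype difference and its 95% confidence interval will be interpreted as a difference in jaw bone labeling.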